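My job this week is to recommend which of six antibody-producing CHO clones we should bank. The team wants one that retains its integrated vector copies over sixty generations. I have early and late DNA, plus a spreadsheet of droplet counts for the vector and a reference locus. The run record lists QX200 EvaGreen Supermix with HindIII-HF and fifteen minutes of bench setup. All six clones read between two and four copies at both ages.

Before calling anything stable, I have to know whether those numbers represent copies or whole arrays. HindIII-HF may hardly cut in that mix on the bench. An uncut tandem array can count once however long it is, so a clone could shed copies while its result stayed flat.

I will check the map for a site between copies and none within either amplicon. Next comes a gel with four samples: untreated DNA, a digest in the enzyme's buffer, and two supermix reactions held for 15 minutes, one at room temperature and one at 37 °C. Those two will each contain about 140 ng of DNA and 5.5 U of enzyme in 22 µL of 1× mix.

If the bench sample stays intact, the spreadsheet cannot support a banking decision. I will rerun both ages using a treatment that matches the buffer digest, probably 37 °C before partitioning. Warmed blanks must stay at background, and a separately digested sample must agree, since a smear can hide surviving linkage. Only then will I rank clones by their late-to-early copy ratio.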